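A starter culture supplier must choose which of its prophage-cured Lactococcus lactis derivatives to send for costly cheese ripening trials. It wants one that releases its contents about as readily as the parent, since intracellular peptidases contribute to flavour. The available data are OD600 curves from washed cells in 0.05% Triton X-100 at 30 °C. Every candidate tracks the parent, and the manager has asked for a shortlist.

Before shortlisting, compare the candidates with the parent at 30 °C and 37 °C, with and without Triton, giving particular weight to detergent-free buffer at 37 °C.

The reason follows from how the curves arise. Turbidity roughly tracks unlysed cells, so a simple model gives ODt/OD0 = exp(−kt). Write the rate as k = h × m, where h represents the capacity to digest the wall and m represents how far the membrane's state permits digestion. This is a working hypothesis.

If detergent pushes m towards its maximum in every strain, strains differing only in m produce matching curves. The shortlist would then rest on a similarity created by the assay. Without detergent, the early gap is approximately (k₁ − k₂)t, which can disappear into noise when both rates are small, as at 30 °C. Warming can raise the rates while preserving their difference. That leads to this procedure.

1. Grow at least three independent cultures of every strain to an OD600 near 0.6.
2. Centrifuge at 5,000 × g for 15 minutes at 4 °C. Wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in it to about 0.7.
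3. Distribute each suspension with and without 0.05% Triton on one plate per temperature. If wells run short, preserve the 37 °C pair.
4. Measure every 15 minutes, running longer if lysis is slight.
5. Subtract blanks. The fraction remaining is ODt/OD0, so percentage lysis is 100 × (1 − ODt/OD0).
6. Assess each candidate's distance from the parent within each condition against replicate variation, and repeat on another day.

Favour candidates that still match the parent when appreciable lysis occurs without detergent. Departures may go in either direction. The approach rests on one strain family, and behaviour in warm buffer need not carry into cheese, so the ripening trials must settle the final choice.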